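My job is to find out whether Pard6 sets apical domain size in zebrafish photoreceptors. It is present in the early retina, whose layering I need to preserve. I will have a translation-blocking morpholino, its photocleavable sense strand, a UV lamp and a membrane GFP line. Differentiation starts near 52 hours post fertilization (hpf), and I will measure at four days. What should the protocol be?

What does my switch actually control? It shuts off manufacture, one step upstream of the activity I care about. With any switch like that, the finished product stays in service until it is cleared, however sharply I time the shutdown.

So the lamp starts a wait: the morpholino is freed, it binds, and existing Pard6 decays. If I irradiate on the second morning, just before differentiation, leftover protein will probably do the job, and I might write off a gene that matters.

I can't calculate the wait, but the working figure for polarity proteins in these cells is nearly a day, and ten hours is too short. Subtracting 22 from 52 gives irradiation at 30 hpf. That feels early, though layering should be largely spared.

I'll anneal the strands at about 1:1 and find an exposure that reproduces the conventional knockdown when given at 5 hpf, allowing that it may take at least 20 minutes. Since Pard6 may turn over at its own pace, I'll then try 24, 30, 36 and 42 hpf, with injected siblings kept dark and a Pard6 stain at 52 hpf. The main experiment gets the latest time that clearly shortens the apical domain without disturbing the layers.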